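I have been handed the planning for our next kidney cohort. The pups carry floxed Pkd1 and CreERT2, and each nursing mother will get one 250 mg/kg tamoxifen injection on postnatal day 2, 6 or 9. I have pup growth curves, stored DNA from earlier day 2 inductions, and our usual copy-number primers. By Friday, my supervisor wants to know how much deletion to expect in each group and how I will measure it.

Ordinarily I would scale day 2 deletion by body weight and milk intake, but that could overshoot the measured late value tenfold. If day 2 gives roughly a quarter, I should budget for 1% or less on day 9. The cause is unknown and the evidence is thin, so I need a pilot at Pkd1 itself for all three days, using flox/+ pups from several litters.

Will our primers cope? Percent deletion is 200 × (1 − R/R0), where R is the inside/outside copy ratio and R0 is its wild-type value. A 1% deletion moves that ratio by only 0.005, well within ordinary noise. Excised circles could also linger and register as undeleted.

So I need a droplet assay for the recombined junction at every induction age, calibrated against germline deleted/+ DNA. At 1%, 100 ng contains about 170 deleted copies. I will merge wells until I have 100 positives, giving about 10% counting error, and put uninduced and day 2 DNA on every plate.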